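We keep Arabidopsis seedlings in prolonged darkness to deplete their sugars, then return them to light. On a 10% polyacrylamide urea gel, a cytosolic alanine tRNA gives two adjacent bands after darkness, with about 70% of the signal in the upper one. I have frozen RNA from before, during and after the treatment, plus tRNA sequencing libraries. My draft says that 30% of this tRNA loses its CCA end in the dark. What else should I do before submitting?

A quick reading could report 30% when the answer is 70%, because it assumes that the lower band is the shorter molecule. In starved Trypanosoma brucei, threonine tRNA lacking its three-nucleotide tail runs above intact tRNA on 8% polyacrylamide with 7 M urea. The reason is uncertain, and the direction cannot be assumed for your plant or gel. Assign the bands by their ends.

1. Run all three stages in neighbouring lanes and probe the tRNA body. Note which dark band lines up with the untreated form and which fades in the light.

2. Do the end test, which matters most. Deacylate the RNA, anneal a splint that requires the complete CCA, and ligate an adapter. Include a no-ligase lane, and use untreated seedling RNA to show that ligation works. Only intact tRNA should shift. Alternatively, supply CCA-adding enzyme with CTP and ATP, and look for the trimmed band to join the mature band, even if it must move downward.

3. Sort your reads into complete, partial and missing tails. The tail is not encoded in the genome, so add it to your reference. Tailless reads should increase when the candidate band appears, but library bias means the percentages need not match the blot.

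4. Rule out other identities. A band caused by charging should collapse after mild alkaline treatment, while a precursor should bind a leader or trailer probe.

5. Run matched transcripts with and without the tail. They are more informative than a ladder, but only supportive, because they lack native modifications.

6. If the end test, reads and time course agree, divide the trimmed signal by the sum of trimmed and intact signals. Omit any tRNA halves farther down the lane.

Keep your 30% only if the lower band proves to be the tailless one. If the evidence conflicts, leave the bands unassigned.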